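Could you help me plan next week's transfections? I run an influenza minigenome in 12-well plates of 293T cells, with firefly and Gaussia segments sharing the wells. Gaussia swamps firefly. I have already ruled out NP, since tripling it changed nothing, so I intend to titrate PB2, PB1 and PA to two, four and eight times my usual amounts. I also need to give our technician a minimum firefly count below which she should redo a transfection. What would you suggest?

You tested NP only at your usual polymerase dose, so it may still become inadequate during the titration. Polymerase alone can lower output, particularly from the long firefly segment, and a minimum count could have your technician repeating sound transfections.

At each dose, compare extra polymerase, extra NP and both scaled together against baseline, topping up to equal DNA. I would expect rescue from the joint increase, though the evidence is narrow and you should pilot it in replicate.

Include single-reporter and mixed wells throughout, and express each raw count relative to its baseline. Then compute R = (mixed firefly / mixed Gaussia) / (firefly alone / Gaussia alone). R can improve merely because firefly alone fell, so choose your dose by the gain in raw mixed-well firefly. Do not forecast counts from R, or trust it near background.

Ask her to repeat a transfection when parallel baseline wells fail, replicates disagree or a polymerase-independent control fails. Your Gaussia segment cannot be that control, since it responds to these changes too.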